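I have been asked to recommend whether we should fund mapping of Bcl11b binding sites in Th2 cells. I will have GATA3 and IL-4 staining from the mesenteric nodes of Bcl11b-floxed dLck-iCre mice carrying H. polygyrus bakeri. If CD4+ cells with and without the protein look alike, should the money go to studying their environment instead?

I can't cancel the mapping on that basis. In this model, cells that keep Bcl11b share the deleted cells' Th2 defect, yet mutant cells are intrinsically impaired. I should first compare the protein-positive cells with CD4+ cells from separate, equally infected control mice. If they fall short, I need mutant and control marrow together in mixed chimeras, where mutant cells trailing responding controls after infection would show a defect of their own. I will keep the mapping in the budget and request those comparisons before any money moves.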